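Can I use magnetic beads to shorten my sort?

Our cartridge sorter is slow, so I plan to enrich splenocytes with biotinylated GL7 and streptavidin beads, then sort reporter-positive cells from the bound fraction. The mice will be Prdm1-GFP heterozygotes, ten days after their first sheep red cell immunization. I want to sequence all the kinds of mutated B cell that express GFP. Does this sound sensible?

Best answer: The beads impose a GL7 requirement before you see the cells. Some GFP-bright cells are mutated like germinal center cells but have little or no GL7, so expect to lose them in the flow-through.

A workable alternative is to view GL7 against GFP within B220-positive, IgD-low, CD95-positive cells. Take GL7-positive cells that express GFP, plus bright cells with low or absent GL7. Leave out GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, both mostly unmutated at this point. Skip the GL7 beads and make that selection on the sorter.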